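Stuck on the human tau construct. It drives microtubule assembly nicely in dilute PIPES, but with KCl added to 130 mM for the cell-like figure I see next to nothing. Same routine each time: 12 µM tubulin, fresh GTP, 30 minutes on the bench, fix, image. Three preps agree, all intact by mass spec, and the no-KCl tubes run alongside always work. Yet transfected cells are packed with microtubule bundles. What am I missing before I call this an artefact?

My best bet is temperature, since raising only the salt to cellular levels can hide a real activity. Your cells are at 37 °C, while your reactions sit on the bench, where tubulin needs a much higher concentration to assemble. Tau can overcome that in dilute PIPES, but KCl weakens its largely electrostatic binding, probably leaving 12 µM tubulin below the threshold.

For a cell-like figure, match salt, temperature and pH together, checking that the complete buffer is near pH 7 at 37 °C. To see whether that rescues it, run tubes with and without KCl at both room temperature and 37 °C, with tubulin-only controls. Keep your usual no-KCl reaction as the check that the tau is active. Prewarm the fixative too, since cooling disassembles microtubules quickly. If you can, follow turbidity at 350 nm for an hour to catch a long lag.

If warmth isn't enough, try 20 to 25 µM tubulin and titrate tau from about 2 to 10 µM. Also replace KCl with potassium glutamate or acetate, which are gentler and better mimics of low-chloride cytoplasm. Count the PIPES towards ionic strength, as you may be overshooting physiological levels.

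Should it still fail, pellet tau with taxol-stabilized microtubules in both buffers. Lost binding means salt is the limit, while retained binding points to nucleation, which GMPCPP seeds should bypass.

I wouldn't call either result an artefact. Transfected cells have abundant tau, crowding and existing microtubules to stabilize, so they can make bundles without tau having to nucleate anything.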